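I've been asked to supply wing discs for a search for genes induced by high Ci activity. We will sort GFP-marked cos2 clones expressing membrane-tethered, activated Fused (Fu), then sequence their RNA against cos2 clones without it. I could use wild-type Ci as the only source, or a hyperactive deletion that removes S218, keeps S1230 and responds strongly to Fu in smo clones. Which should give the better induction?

The deletion is tempting, but its reputation was earned in cells containing a regulator that I'm about to remove. A mutant's response belongs to the background in which it was measured. Take away a partner, and an input that used to raise its output may stop doing so, or even lower it.

Those smo clones have Cos2, and mine won't. The deletion also costs Ci a Fu site, whatever inhibition it relieves. It could start near its maximum in my baseline clones and go down with Fu. My supposedly induced sample would then be the weaker one, and I could list real Ci targets as repressed genes.

What decides this is that, without Cos2, Fu still strongly stimulates Ci with all its sites, but fails to stimulate, and often inhibits, variants missing a cluster. Hyperactivity gives no protection, and keeping S1230 doesn't make up for the loss. Nobody knows why the inhibition happens.

I'll use wild-type Ci. Before sorting, I'll stain ptc-lacZ in both clone types and normalise to the anterior-posterior border of wild-type discs processed alongside. I should see about half the border level without activated Fu and about the full level with it.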